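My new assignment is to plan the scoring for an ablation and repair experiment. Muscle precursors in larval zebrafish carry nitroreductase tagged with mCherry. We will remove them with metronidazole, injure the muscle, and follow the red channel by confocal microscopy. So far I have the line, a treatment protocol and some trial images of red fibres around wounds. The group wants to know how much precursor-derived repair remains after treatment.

A quick tally would credit the precursors with too much repair and make the ablation look weaker than it was. I cannot assume that a red fibre has ever fused with a labelled cell. When those cells die, their mCherry apparently escapes and gets into fibres damaged by the wound. Nobody has established how large the error is, but with genuine fibres scarce, a handful could change my conclusion.

I will set up treated and vehicle larvae, each with injured and uninjured myotomes. The controls alone will not expose the problem, since only the treated, injured muscle has both ingredients. What I need most is each fibre's history. I will therefore collect 3D stacks of the same myotomes after treatment but before injury, a few hours after injury, and daily for about three days, without changing settings.

Then I will sort the fibres. Anything red at the outset is old label. Anything that turns red within hours, solely at treated wounds, and fades is probable uptake. Anything acquiring persistent colour from about one to two days is candidate repair. My vehicle larvae will define that window, because bigger wounds take longer. Only the third group enters my total, and I will list the other two beside it.

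For uncertain cases I will record a frame about every ten minutes and look for a mononucleate cell joining the fibre as its label spreads.

Survival needs its own measurement. I will count intact mononucleate precursors relative to vehicle, excluding and reporting fast-moving phagocytes loaded with debris. An independent reporter should reveal survivors that never expressed the transgene. Good ablation should leave far fewer newly labelled fibres at two days, even if small wounds seem to heal.

I will write "probable" for uptake, because it is inferred, and I will not use it to dismiss lasting label or red uninjured fibres.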